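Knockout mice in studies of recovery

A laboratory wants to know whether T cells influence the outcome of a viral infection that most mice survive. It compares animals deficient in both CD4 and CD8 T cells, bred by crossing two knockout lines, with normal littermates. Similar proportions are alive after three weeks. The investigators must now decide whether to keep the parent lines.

Both lines belong in the first experiment. A lone subset may cause unrestrained injury, allowing double knockouts to outlive either single knockout while resembling controls. Infect all four genotypes concurrently, sizing groups for the single knockouts. Use corrected log-rank tests to compare each mutant with controls and the double with each single. Record daily weights and survivors' late viral loads, because survival can conceal failed clearance. Support for such reversal is narrow, models disagree, and lifelong deficiency permits compensation, so let all three outcomes establish the pattern in the colony at hand.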